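A fluorescent reporter is meant to show which cells switch on a gene. In roots, however, some mCherry addressed to the endoplasmic reticulum stays free and spreads into neighbouring cells. The resulting halo resembles weak expression, and another reporter is needed to test where expression really stops.

Immunologists use CD3 to recognise T cells, yet natural killer cells pick it up by contact with activated T cells. Discarding every CD3-positive cell therefore loses real killers. In each case, the label is truly there, but the activity or identity inferred from it is not.

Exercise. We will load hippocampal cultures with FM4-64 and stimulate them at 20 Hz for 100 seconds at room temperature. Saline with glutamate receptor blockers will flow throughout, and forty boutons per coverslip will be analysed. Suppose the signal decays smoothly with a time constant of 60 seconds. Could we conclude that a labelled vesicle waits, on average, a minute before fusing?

Solution. We would be using dye to certify that a vesicle has never fused, as mCherry certifies expression and CD3 certifies lineage. A vesicle that fuses but retains dye corresponds to the halo cell or the mislabelled killer. The mechanism differs, since this label stays where the others travel, but again the labelled class is inflated. If each fusion removed only half the dye, a true wait of 30 seconds would look like 60, and the curve could still be smooth.

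The conclusion holds only if FM4-64 escapes before its membrane is taken back. Flow removes dissolved dye and cannot ensure that escape. Because labs have obtained mixed results, test your own preparation. Repeat with a β-cyclodextrin scavenger, Advasep-7 or Captisol at about 1 mM, present throughout the train. Then substitute FM2-10, which dissociates about thirty times faster, keeping the scavenger. Interpret the time constant only if this substitution brings no further speeding.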